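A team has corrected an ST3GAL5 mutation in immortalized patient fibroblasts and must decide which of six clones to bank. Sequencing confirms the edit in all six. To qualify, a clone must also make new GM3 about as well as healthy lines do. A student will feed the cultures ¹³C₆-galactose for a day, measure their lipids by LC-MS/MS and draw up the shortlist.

Labeled GM3 reflects both precursor enrichment and how fast cells synthesize it.

**Which medium supports a sound shortlist?** Use regular DMEM with 25 mM glucose and 2.5 mM tracer, without starving the cells.

**Why not reduce the competing glucose?** Low or absent glucose reportedly cuts labeling substantially, perhaps by slowing synthesis, so rescued clones could go undetected. This is sparsely documented, and a pilot at 0, 5 and 25 mM would check it.

**Which peaks count toward rescue?** Sum M+6 and M+12. Epimerization leaves upward of two-thirds of labeled GM3 doubly labeled.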